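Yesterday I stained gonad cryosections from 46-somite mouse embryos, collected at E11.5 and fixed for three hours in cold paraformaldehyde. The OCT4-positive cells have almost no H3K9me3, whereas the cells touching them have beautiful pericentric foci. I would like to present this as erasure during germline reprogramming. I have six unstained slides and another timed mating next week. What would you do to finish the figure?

Hold off on calling it erasure. Routine fixation can produce exactly this pattern in germ cells that retain H3K9me3, and those beautiful neighbours cannot rule that out.

The remedy is more fixation, so resist trying antigen retrieval. Wash your spare slides in PBS, post-fix for 30 minutes at 37 °C (4% paraformaldehyde is a sensible choice), rinse and stain. Give one slide only ten minutes at room temperature to reveal fixation dependence. Use next week's gonads for drying-down nuclear spreads. Expect somewhat reduced but retained signal, and conclude loss only if both approaches show it.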